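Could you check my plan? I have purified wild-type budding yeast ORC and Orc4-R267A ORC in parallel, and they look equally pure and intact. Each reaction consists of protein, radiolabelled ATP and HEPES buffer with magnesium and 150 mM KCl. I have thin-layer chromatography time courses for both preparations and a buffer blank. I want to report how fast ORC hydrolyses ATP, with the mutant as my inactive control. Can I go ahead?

Yes, use the mutant as planned. Orc4-R267A misleads when a result depends on origin binding, because it loses ATP-stimulated binding under stringent salt and competitor conditions. Those experiments call for wild-type ORC with ATPγS. Your reactions contain no DNA, so that defect cannot affect them.

Calculate the fraction of ATP hydrolysed at each time, subtract the blank, and fit the initial linear slope. Multiply by the starting ATP concentration and divide by the ORC concentration to obtain turnover. Report both preparations together. A mutant rate near background supports assigning the wild-type activity to ORC.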